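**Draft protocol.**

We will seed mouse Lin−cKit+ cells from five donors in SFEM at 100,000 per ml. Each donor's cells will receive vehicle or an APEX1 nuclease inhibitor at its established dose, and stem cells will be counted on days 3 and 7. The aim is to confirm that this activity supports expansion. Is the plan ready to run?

**Comments.** Blocking one activity and scoring growth invites the question of whether something else could fill in. Plants with defective cell-to-cell RNA movement can still show silencing, probably because sap carries the RNA too. Such concealment requires an alternative that can replace the lost function. Albumin-containing SFEM probably supplies one, inflammatory cytokines, when APEX1 redox inhibitors lower interferon signaling, which is why those need testing in polyvinyl alcohol medium.

Your target, however, is the nuclease activity, whose inhibition impairs expansion in both media. SFEM will show the effect, so proceed as drafted.

1. Divide each donor's cells between inhibitor and matched vehicle.
2. Replace two-thirds of the medium, with treatment, every two to three days.
3. Compare absolute stem cell counts within donors on both days.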